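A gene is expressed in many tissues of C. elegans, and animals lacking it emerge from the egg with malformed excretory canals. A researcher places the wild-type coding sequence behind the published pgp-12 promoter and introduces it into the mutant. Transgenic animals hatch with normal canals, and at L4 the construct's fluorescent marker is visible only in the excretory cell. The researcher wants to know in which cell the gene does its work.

Question 1. Has autonomy been established?

No, although the result is consistent with it. Canals start forming in embryos, where pgp-12 and glt-3 reporters also label other tissues. L4 images miss this.

Question 2. What should come next?

Image the same fragment in whole embryos throughout canal formation. Confirm through rescue with the cleaner T28H11.8 promoter, or use it to express ZIF-1 and deplete the endogenously ZF1-tagged protein.

Question 3. What precaution does depletion require?

Include tag-only, no-driver controls, because endogenous ZIF-1 removes tagged proteins from early somatic cells. Use zif-1(gk117) if the protein is needed then.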